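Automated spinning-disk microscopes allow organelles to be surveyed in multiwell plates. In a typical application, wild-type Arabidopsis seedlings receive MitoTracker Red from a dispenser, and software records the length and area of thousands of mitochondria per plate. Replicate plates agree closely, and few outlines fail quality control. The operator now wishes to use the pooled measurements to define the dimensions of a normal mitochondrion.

Normal dimensions should come from unstained seedlings expressing a mitochondrial fluorescent protein. MitoTracker Red can make the organelles appear larger and longer, and automation repeats that error in every well. Its magnitude is poorly established, so measure it locally. Include stained and mock-stained reporter wells, handle them alike, and segment both in the reporter channel. Average the seedling median lengths for each group, then compute percentage bias as 100 × (stained / mock − 1), with a confidence interval across seedlings. Trust the staining protocol only if this interval excludes differences that would change your conclusion.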